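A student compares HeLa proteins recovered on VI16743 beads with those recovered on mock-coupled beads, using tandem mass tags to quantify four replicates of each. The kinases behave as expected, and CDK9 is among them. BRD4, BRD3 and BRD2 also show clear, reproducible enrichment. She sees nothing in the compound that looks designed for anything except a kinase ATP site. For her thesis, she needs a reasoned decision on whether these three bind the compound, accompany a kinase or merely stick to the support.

Write the recovery of any protein as I = B + P + D, where B is background, P is carriage by partners and D is direct binding.

Mock-coupled beads estimate B, so enrichment establishes only that P + D exceeds zero. Recovering CDK9 does not set D to zero, because these beads would capture that kinase anyway. Neither does inspecting the compound, since bromodomains accept ligands without familiar acetyl-lysine mimics.

Now compare the relatives. BRD2 and BRD3 lack the C-terminal motif with which BRD4 engages CDK9-cyclin T, so that route contributes nothing to their P. One shared D term, arising from their similar bromodomains, explains all three. It also fits their joint enrichment on chemically varied kinase inhibitors, VI16743 included. The student should therefore classify them as putative direct binders, leaving indirect capture open because she has only enrichment data.

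Separating the terms requires competition. Free VI16743 lowers both P and D and cannot distinguish them. A selective CDK9 inhibitor removes the CDK9 contribution to P, while a BET inhibitor removes bromodomain-mediated D. She should titrate each separately. Retention with the first and loss with the second support direct binding, whereas tracking CDK9 supports carriage.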